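A hasty reader, seeing that added exosomes fail to speed tumour cells, would declare these secreted vesicles irrelevant to migration. Yet the cells' own vesicles possibly saturate the response, so curbing their release might expose an effect.

Pyoverdine, a bacterial iron scavenger, invites a similar error. With ferric chloride, untreated Pseudomonas putida already makes it abundantly, and adding more appears inhibitory. Fresh ferrous sulfate quiets the controls and reveals that it stimulates its own synthesis. Each comparison starts from an already active control.

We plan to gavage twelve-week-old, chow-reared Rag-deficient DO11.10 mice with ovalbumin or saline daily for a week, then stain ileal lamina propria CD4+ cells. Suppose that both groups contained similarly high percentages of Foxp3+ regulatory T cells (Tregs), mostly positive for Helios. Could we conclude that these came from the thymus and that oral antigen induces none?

Equal outcomes show that an input is unimportant only if one group lacked it. Otherwise, both may be responding. Saline-treated mice still encounter food and microbial antigens, which probably cross-react with their receptor, so antigen's role would be understated just as the vesicles' was.

Neither conclusion follows. Ovalbumin-naive mice of this line can carry gut Treg percentages above wild type while lacking thymic Tregs and having few in spleen. These cells can match thymic Tregs in Helios, Neuropilin-1 and DNA demethylation. Because findings differ among facilities, examine untreated thymus, spleen and ileum directly, on both chow and purified casein diet begun before weaning. Unlike ferrous sulfate, the diet quiets controls only partly, so retain a saline group on each diet and compare absolute Treg counts too.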